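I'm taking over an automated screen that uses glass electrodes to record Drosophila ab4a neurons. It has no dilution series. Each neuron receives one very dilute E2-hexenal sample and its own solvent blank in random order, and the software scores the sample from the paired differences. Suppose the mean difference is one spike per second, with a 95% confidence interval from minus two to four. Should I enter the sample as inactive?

That interval leaves room for four extra spikes per second, so "inactive" goes too far. Pairing removes baseline differences between cells, but I am still sampling them one at a time. With ab4a and this odor, calcium imaging where the dozens of axons converge can show a response that averaged recordings miss. Pooling probably explains it, though the evidence covers one dilution and leaves genotype differences open.

I'll therefore use one GCaMP6f genotype on both rigs. Under the two-photon microscope, I'll capture both glomeruli at 925 nm and 11 Hz. I need to add stronger dilutions, presented in ascending order among blanks, each as three 500 ms puffs 45 s apart. Then I'll average ΔF/F over both whole glomeruli and the repeats, looking for a signal above blank that climbs with concentration. Projection neuron recordings would be a useful cross-check.

Calcium doesn't always mirror spiking, so any later claim that a treatment altered sensitivity will need spike dose-response curves too. For now, I'll enter "not detected" with the interval and queue the sample for imaging.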